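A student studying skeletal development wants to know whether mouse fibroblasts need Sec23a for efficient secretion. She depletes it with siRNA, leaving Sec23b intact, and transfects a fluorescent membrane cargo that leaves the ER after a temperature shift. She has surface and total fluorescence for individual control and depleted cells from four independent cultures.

**Which cells are most likely to reveal a defect?** The brightest healthy ones are, since Sec23b may suffice for lighter loads. Discarding them or averaging everything can conceal it.

**What should she calculate?** She should sort cells into low, medium and high expression using shared, preset boundaries, with high starting at the control's 80th percentile. For each class and culture, she reports depleted over control median transport (background-corrected surface/total), treating high as primary.

**What could she conclude?** Stronger inhibition at high load would suggest reduced capacity, without establishing a defect for endogenous cargo. The pattern needs checking in fibroblasts by plotting transport against expression.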